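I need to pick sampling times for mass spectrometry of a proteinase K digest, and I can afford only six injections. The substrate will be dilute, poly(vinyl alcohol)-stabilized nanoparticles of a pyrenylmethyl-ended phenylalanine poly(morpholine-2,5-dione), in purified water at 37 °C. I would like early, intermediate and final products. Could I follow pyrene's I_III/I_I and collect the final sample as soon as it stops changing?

That rule would take your final sample too soon. The ratio climbs from about 0.6, rather than dropping, flattens at a peak, and then slides partway back. At that flat point the dynamic light scattering (DLS) count rate is still about a third of its starting value.

Check the response with triplicates held for 24 hours at 37 °C with and without 2 mM NaOH, reading fluorescence and DLS before and after. Next run a pilot with about 6.5 µg/mL particles and 167 µg/mL enzyme, exciting at 339 nm and tracking 387 nm over 376 nm. Find the peak time, T, probably within one to ten hours.

Under identical conditions, a reasonable starting schedule is zero, T/2, T, 2T, 4T and a much later point, quenching each aliquot promptly. T cannot predict completion, so compare the last two product profiles before calling either final.

If only the base-treated samples rise and lose counts, build the schedule around T and label that sample as partly digested. If not, space your samples along the DLS count rate decay.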